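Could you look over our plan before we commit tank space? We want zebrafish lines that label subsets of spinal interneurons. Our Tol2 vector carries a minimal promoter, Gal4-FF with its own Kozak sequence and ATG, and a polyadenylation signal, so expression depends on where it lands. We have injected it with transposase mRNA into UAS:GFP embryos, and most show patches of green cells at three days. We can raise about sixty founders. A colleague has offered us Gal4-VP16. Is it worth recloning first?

Keep Gal4-FF and raise the fish you have injected.

Recloning would make sense for a gene trap in which Gal4 has no start codon. There, the activator exists only as a fusion to the trapped protein, at that gene's own expression level. An attenuated version can then leave a small screen with no lines, probably because it is too weak to detect. Such traps should use Gal4-VP16 by default, with any weaker activator compared against it in injected embryos.

Your Gal4-FF has its own ATG and is translated as a free protein. It works well in that form, and switching would cost time while adding the risk of toxicity from overexpressed Gal4-VP16.

Proceed as for any enhancer trap:

1. Raise healthy embryos with clear fluorescence.
2. Cross each adult to a UAS reporter fish, and examine plenty of offspring, because founder germlines are mosaic.
3. Keep larvae with the spinal patterns you want.
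4. Outcross until each pattern segregates as a single insertion, and map it by inverse PCR.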